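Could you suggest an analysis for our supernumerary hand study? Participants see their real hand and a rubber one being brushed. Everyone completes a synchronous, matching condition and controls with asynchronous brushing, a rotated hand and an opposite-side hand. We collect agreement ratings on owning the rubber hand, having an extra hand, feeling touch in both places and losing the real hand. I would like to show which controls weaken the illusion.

Keep those four ratings separate, above all for the opposite-side control. There, expect ownership to fall while touch in both places stays about as strong. A combined score may detect asynchrony and rotation yet miss laterality, because the steady touch ratings dilute an already modest effect.

Register ownership as the primary laterality outcome, and include wording that mentions neither left nor right. Run a paired t-test on matching versus opposite-side ownership. Treat touch as secondary, and do not discard the control if those ratings remain high.

For a dissociation claim, take each person's ownership difference, subtract their touch difference, and test the result against zero. Preserved touch is not firmly established, so use an equivalence test before describing it as unaffected.

Size the study for laterality, which is probably your subtlest comparison. Allow about 25 people for ratings, or about 50 if you corroborate ownership with skin conductance responses to threatening the rubber hand. Also confirm that the touches feel simultaneous rather than alternating, and that participants still own their real hand.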